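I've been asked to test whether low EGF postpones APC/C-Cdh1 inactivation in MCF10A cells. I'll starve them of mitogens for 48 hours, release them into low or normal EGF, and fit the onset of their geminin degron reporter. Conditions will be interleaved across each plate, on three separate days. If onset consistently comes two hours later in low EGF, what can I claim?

Plate position is the first thing anyone will query, and interleaving deals with it. What gives me pause is using a familiar readout on cells with an unusual history, because a relationship learned in one population may be wrongly imposed on another. In cycling MCF10A, onset doubles as the start of replication. After starvation, EdU isn't detectable until about an hour later, so S-phase times would be early without their own offset.

For that error to arise, I would have to be translating onset into DNA synthesis. Am I? My endpoint is APC/C-Cdh1 inactivation, and the reporter accumulates precisely because that enzyme stops marking it for destruction, in released cells as in cycling ones. The borrowed relationship never enters my analysis.

I could therefore claim that low EGF postpones inactivation by about two hours. I'll apply the same fit to both groups, subtract release time, and report the values unadjusted.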